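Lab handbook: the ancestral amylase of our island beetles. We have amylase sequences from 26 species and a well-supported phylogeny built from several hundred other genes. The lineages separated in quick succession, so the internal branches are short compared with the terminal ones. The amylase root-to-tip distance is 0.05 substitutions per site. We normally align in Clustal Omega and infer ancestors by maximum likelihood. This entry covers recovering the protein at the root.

The usual practice is to guide the alignment with the trusted phylogeny, which can worsen Clustal Omega's root ancestors in indel-rich, star-like families approaching one substitution per site. At 0.05, our amylases are far shallower, so proceed normally.

1. Align in Clustal Omega with the trusted phylogeny, because aligners usually perform alike on such close relatives.
2. Keep every column, since trimming can remove ancestral residues.
3. Run marginal reconstruction with likelihood-based indel inference on the same phylogeny, because it is our best account of the beetles' history.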